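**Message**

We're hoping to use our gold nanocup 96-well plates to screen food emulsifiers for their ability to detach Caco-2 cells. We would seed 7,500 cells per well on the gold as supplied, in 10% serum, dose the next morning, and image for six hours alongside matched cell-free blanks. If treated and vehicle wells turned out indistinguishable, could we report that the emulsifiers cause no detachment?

**Reply**

Not from that alone. You are looking for a loss of signal from a sensor that notices only what lies right beside it. In any such assay, the largest possible loss is set by how much was in close contact to begin with. Material that was barely detected can leave without much changing.

A light seeding of Caco-2 on unmodified gold may give you just that starting point. Real detachment could disappear into the scatter between wells, and you would clear an emulsifier wrongly.

Build up the starting signal first. A thin polyethyleneimine (PEI) coat can attach these cells better, and give a larger response, than bare gold, poly-L-lysine or collagen IV. Add 50 µL at 100 µg/mL to wells and blanks, leave for two hours at 37°C, and wash twice with sterile water, since residual free PEI is toxic. Take the baseline in medium, then seed 20,000 cells. Even 10,000 tends to give a sparse signal.

The benefit isn't seen consistently across labs, so measure it against bare gold on your plates. It is also unknown whether PEI masks effects on attachment or binds charged additives. Test your emulsifiers in a few uncoated or collagen-coated wells too, all at 20,000 cells, and confirm that a known detaching treatment produces a clear drop before trusting a negative.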